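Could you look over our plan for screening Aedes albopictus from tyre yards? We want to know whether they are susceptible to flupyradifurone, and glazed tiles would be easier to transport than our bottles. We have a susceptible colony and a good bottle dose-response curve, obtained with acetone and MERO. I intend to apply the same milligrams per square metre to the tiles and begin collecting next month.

Build a new curve before collecting, since that dose could leave even susceptible mosquitoes alive. Compounds requiring MERO may lose roughly 10- to 200-fold in potency on tiles, although plain acetone treatments carry over reasonably well. Choose the adjuvant level first, trying 2000 ppm and checking that your Aedes tolerate it alone. Hold it constant while testing the colony from 500 down to about 0.006 mg/m² in fivefold steps. Add doses where mortality climbs, and screen provisionally at twice the estimated 99.9% lethal concentration. These expectations rest on narrow Anopheles evidence, so keep bottles running alongside.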